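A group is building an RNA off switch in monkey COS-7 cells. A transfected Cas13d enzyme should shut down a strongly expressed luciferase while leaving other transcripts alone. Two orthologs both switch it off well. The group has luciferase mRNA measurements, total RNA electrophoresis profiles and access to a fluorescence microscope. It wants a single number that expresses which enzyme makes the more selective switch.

Start with how damage arises. Target binding activates Cas13d, which then cuts nearby RNAs. In a simple model, let A be the amount of activated enzyme, r its activity toward rRNA, and m its activity toward ordinary messages.

Ribosomal fragments scale with A × r, whereas message damage scales with A × m. Fragments rank enzymes reliably only if r/m is shared, and across orthologs it appears not to be. Thus DjCas13d can give intact rRNA while disturbing more genes than hfCas13d, which sometimes fragments it. Fragments cannot even justify rejecting a candidate.

We therefore need to observe a message. An untargeted mCherry transcript made at rate s and decaying with rate constant d approaches s/d. With activated enzyme, it approaches s/(d + A × m). Dividing gives

R = d/(d + A × m).

Production cancels, and R falls from one as damage rises. Fluorescence approximates this ratio, which leads to the procedure.

1. Place both enzymes in the same mCherry backbone, with matched spacers and their own direct repeats.
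2. Transfect each alongside luciferase, with targeting or non-targeting guides, in four replicates.
3. At 48 hours, measure knockdown and image at fixed exposure.
4. Subtract background and calculate R as targeting fluorescence over that enzyme's non-targeting fluorescence.
5. At comparable knockdown, select R nearest one. Assess the difference through the enzyme-by-guide interaction in a two-way ANOVA.
6. Because A depends on expression, blot a common tag in non-targeting wells. If the more damaging enzyme is scarcer, excess protein is not the explanation. Otherwise, titrate it down with filler DNA and repeat.

One reporter only approximates a transcriptome, and the supporting evidence is limited to abundant, overexpressed targets in few cell lines. For ties or critical decisions, run triplicate RNA-seq against each enzyme's control, counting genes that move at least 1.4-fold in either direction at adjusted p below 0.1.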